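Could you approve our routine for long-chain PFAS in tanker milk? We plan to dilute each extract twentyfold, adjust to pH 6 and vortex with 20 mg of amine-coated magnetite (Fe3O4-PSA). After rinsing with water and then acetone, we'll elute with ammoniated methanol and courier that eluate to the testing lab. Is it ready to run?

Not yet, because you discard a rinse without knowing what it carries. Rinses can strip the target along with the dirt, leaving totals low. Soil scientists lose organic carbon this way when washing salt from mineral fractions.

Your risky rinse is the acetone, and contaminated milk could pass as clean. Weak anion-exchange cartridges hold PFAS through organic washes, but these particles release them into plain acetone, probably because their grip is partly hydrophobic. The ammoniated methanol probably gets only leftovers.

Remove fat before loading, by freezing the extract at −20 °C for an hour and filtering. Then elute by sonicating the particles in 2 mL of acetone for 30 seconds, and courier that fraction in polypropylene vials without PTFE liners.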